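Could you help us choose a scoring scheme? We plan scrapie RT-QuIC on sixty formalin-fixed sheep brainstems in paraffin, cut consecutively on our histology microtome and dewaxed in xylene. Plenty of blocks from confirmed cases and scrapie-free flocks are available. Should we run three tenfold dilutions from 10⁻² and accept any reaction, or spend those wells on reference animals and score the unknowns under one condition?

The first scheme lets the least specific condition decide. Whenever any one of several tests can declare a positive, their false alarms accumulate, and the gain can pass for sensitivity.

I would suspect your 10⁻² and 10⁻³ wells. Dewaxed human brain amplifies at those loads, probably because solvents remove inhibitors, but some laboratories also see negatives react. The reason is unknown, and only a titration will show whether your sheep do likewise. If so, you would label healthy animals infected. Consecutive cutting could do the same by transferring seeds.

Take the second route, beginning at the microtome. Use two new blades per block, one to remove the surface and one to collect sections. Titrate strong and weak cases from 10⁻² to 10⁻⁸ beside dozens of scrapie-free samples processed identically. If a negative reacts, or an unknown later looks doubtful, recut it that way, because a chance reaction may vanish on retesting while contamination can return. Only then fix the dilution that best divides the groups. Your first candidate is 10⁻⁴ tissue, meaning 1:1,000 of a 10% homogenate, though sheep, particularly early infections, may need more concentrated loading.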